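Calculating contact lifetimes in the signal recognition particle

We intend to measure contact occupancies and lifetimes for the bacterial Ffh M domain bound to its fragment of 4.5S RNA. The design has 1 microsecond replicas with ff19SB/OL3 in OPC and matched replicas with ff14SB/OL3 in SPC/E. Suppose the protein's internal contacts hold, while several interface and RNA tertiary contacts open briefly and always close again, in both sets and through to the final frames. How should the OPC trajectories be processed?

1. **Note whether the openings last.** In microsecond runs, OPC disrupts some intricate RNA folds and the ribosomal L1 stalk interface. Such damage is suspected when contacts are lost repeatedly and for good while SPC/E replicas retain them. Here every contact re-forms and the reference behaves alike, so these are ordinary fluctuations.
2. **Keep all equilibrated frames.** Removing the brief openings would inflate occupancies and erase the events whose timing we want. They call for neither restraints nor a different water.
3. **Calculate the usual quantities.** Occupancy is the number of frames with a contact divided by the number analyzed. Lifetimes come from the lengths of uninterrupted stretches in contact. Apply one contact definition everywhere so that values are comparable.
4. **Summarize by replica.** Neighboring frames are correlated, so estimate uncertainty from the variation between independent runs.
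5. **State the time covered.** The contact comparison supports the microsecond analyzed, and any extension would need the same monitoring. Include the SPC/E traces alongside, and report the OPC results as planned.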